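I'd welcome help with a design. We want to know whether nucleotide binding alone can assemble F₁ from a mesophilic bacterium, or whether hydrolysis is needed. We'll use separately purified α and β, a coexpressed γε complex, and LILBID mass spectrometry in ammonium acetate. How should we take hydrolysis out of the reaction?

Whichever way you choose, you'll be altering a site to remove one of its roles while assuming the rest survive. Often they don't, because the same atoms serve several purposes. In one bacterial kinase, replacing tail tyrosines to prevent phosphorylation actually mimics it, probably by breaking a contact between subunits.

Your catalytic sites also lie at subunit contacts. An analogue or mutation that upsets them would make hydrolysis look necessary when it isn't.

The obvious tools can do just that. In one F₁, both AMP-PNP and changing α's catalytic arginine to glutamine give nothing beyond α₂β₂γε, yet ADP and ATPγS give whole rings. The third αβ pair appears unusually demanding. Not every lab finds the same, so test its incorporation for each ligand or mutant.

Set up ATP, ADP, ATPγS, AMP-PNP and no nucleotide side by side. Mix α, β and γε at 3:3:1 with 2 mM each of nucleotide and MgCl₂ for an hour at 4 °C, and keep both present while measuring. If ADP gives α₃β₃γε, ATP hydrolysis is dispensable, whatever AMP-PNP does.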